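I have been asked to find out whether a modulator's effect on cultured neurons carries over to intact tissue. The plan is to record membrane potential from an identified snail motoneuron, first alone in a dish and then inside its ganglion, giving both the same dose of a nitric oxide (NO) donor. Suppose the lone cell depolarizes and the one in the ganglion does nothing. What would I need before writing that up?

A quick report would blame opposing synaptic input, and it would overlook that the ganglion makes NO itself. In Helisoma, 100 µM NOC7 depolarizes isolated B19 neurons but fails in excised buccal ganglia bathed in L-15, because the tissue's NO synthase activity masks the response. Inhibiting that enzyme restores about 3 mV.

So my schedule needs room for a pretreatment. I will incubate ganglia for 1 to 2 hours in 1 mM L-NAME plus 100 µM 7-nitroindazole, then give the original donor dose. The donor releases NO without the enzyme, so the block will not disable it. Other ganglia will spend equally long in vehicle, to exclude recovery from time or solvent.

If my cell or donor differs from that B19 case, this is my starting point, and the vehicle comparison will tell me whether it applies. Recovery would still leave the mechanism open, since the tissue's NO might act through an inhibitory circuit. I will book the inhibitor recordings first, and turn to synaptic input if the response stays absent with block and donor access confirmed.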